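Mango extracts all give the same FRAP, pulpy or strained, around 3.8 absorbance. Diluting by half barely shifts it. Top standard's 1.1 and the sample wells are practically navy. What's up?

Your extracts are far too concentrated, and the plate reader has hit its ceiling. At 3.8, less than 0.02% of the light gets through, so different samples read alike, and even half strength can be off scale. The navy colour fits a strong, real reaction, which is plausible given mango's vitamin C and phenolics.

Take one pulpy and one strained extract and dilute them 10, 20, 50 and 100 times in your extraction solvent. Run those with fresh FRAP reagent, since diluting finished wells won't help if the reagent was used up. Read at 593 nm and choose a dilution giving about 0.2 to 0.9. Two neighbouring dilutions should agree within roughly 10% after subtracting the blank and multiplying back. Keep the incubation time identical, because fruit extracts go on developing colour.

On the same plate, run your extraction solvent with reagent. It should stay nearly colourless. If it turns blue, suspect an added antioxidant, such as ascorbate or sulfite, or iron contamination, and extract again with clean solvent without the additive. Also run each diluted extract in acetate buffer alone and subtract any colour or haze.

Particles scatter light, but spinning them out first may remove antioxidants too and hide a real difference between pulpy and strained. Shake before pipetting, react in tubes, then filter (0.22 µm nylon) just before plating, treating all samples, standards and blanks alike. To see whether this matters for mango, include a pulpy portion spun beforehand.

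Discard the 3.8 readings, as they can't tell you whether straining makes a difference. Keep the extracts cold and dark and rerun today if you can, since vitamin C fades quickly.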